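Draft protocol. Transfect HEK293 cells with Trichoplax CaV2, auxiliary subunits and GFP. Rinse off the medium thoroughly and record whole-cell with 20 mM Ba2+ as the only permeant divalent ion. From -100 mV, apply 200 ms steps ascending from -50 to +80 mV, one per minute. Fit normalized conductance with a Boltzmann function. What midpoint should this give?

Comments. Interference between Ca2+ and Ba2+ in the pore is the usual worry, but your bath contains no mixture. Notice instead that the setting rises in step with the number of trials. Any cumulative effect of testing will then be credited to the setting.

Here, later sweeps will read low, because this channel's Ba2+ current decays over successive pulses even with a minute's rest at -100 mV. The cause is unknown. Your fit will treat the loss as voltage dependence and probably return too negative a midpoint. A brief, strong hyperpolarization prevents the decay, and with it you can expect about -10 mV. Revise as follows.

1. Record a short baseline at -100 mV.
2. Step to -200 mV for 50 ms in every sweep, watching the leak.
3. Go directly to the 200 ms test step.
4. Return to -100 mV for 30 s.
5. Accept the curve once repeated sweeps of this kind to +10 mV give equal peaks.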